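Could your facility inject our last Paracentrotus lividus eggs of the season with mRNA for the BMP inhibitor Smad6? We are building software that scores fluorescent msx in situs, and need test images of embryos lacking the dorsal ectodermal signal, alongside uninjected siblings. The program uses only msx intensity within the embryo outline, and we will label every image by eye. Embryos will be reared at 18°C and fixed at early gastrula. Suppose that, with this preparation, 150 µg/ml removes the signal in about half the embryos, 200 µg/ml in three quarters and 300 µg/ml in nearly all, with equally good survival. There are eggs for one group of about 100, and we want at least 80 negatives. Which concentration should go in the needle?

You have about 100 eggs and want at least 80 negatives, so begin with the arithmetic. At 150 µg/ml you would expect about 50, and at 200 µg/ml about 75. Chance could lift the latter to 80, but only occasionally, and that is before any embryos are lost in handling. Only 300 µg/ml leaves a margin.

The usual reason to hold back is toxicity, but you have specified equally good survival at all three concentrations with this preparation. A lower dose would therefore cost you negatives without saving embryos.

A second concern is specificity. Abundant Smad6 might interfere with related signalling, including Nodal, which would matter if you were arguing that BMP alone controls msx. Here you only need images in which the dorsal signal is absent, and the route to that absence does not change their label.

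Could altered shape mislead the software? Blocking BMP signalling is likely to disturb dorsal development, and a program that saw shape might learn to recognise injected embryos instead of reading the stain. Yours uses only intensity within the outline, and at early gastrula the embryos should still be roughly round, so I would not lower the dose on that account.

Nor is it a problem that a few embryos may retain signal, since labelling by eye will keep them out of the negative class. You also have no need for a dose that produces a mixture, because the uninjected siblings supply the positives. What remains is ordinary loss during staining, and the possibility that a failed stain could pass for a true negative.

Put 300 µg/ml in the needle for the whole group, rear at 18°C and fix at early gastrula as planned. Stain and image the siblings in the same run with identical settings, so that missing signal can be trusted. I am very sure this is the right concentration of the three, and reasonably confident of 80 negatives provided total losses stay below about fifteen embryos.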